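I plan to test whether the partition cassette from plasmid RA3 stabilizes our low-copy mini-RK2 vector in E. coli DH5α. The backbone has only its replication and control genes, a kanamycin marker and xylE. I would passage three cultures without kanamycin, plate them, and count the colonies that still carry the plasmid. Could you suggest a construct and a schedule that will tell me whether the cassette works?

Add lacIq to the backbone, and clone the complete cassette with a symmetric lac operator on each side. Keep the origin, replication genes, kanamycin marker and xylE outside the operators.

The lacIq gene matters most. Without it, the operator-flanked RA3 cassette leaves this vector about as unstable as an empty one, and you would reject a functional system. With it, expect roughly two thirds of cells to hold the plasmid after 20 unselected generations, up from about a tenth. The likely reason is that bound LacI stops ParB from spreading into vector genes and silencing them.

Build a matching empty vector, also with lacIq, and confirm that it is lost rapidly, since some mini-RK2 backbones are almost completely stable in DH5α. Grow both strains with kanamycin, then passage them with neither kanamycin nor IPTG. Plate nonselectively at 0, 20 and 40 generations, spray with 10 mM catechol, and divide yellow colonies by total colonies. Call the cassette active if its retention stays clearly above that of the empty vector.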